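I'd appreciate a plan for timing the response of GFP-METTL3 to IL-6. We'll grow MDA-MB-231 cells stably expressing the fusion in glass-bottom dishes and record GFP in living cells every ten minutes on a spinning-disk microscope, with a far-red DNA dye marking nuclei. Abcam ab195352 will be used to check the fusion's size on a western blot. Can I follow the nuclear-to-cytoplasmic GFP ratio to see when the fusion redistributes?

Yes, that ratio is the right readout. The concern with ab195352 applies when it supplies the image, because in fixed cultured cells it stains the nuclear pool and leaves cytoplasmic METTL3 mostly dark. Your light comes from GFP itself, so no antibody has to bind for either compartment to show up, and there is no antibody comparison to make. The size check is also fine, since ab195352 works on blots.

1. Keep the dishes at 37 °C in their usual atmosphere, and choose cells with modest expression and no saturated pixels.
2. Record several baseline frames, then add IL-6 or vehicle.
3. Hold the acquisition settings constant, using the lowest laser power that gives a usable signal.
4. Outline each nucleus from the DNA channel, and draw a surrounding ring that stays inside the cell.
5. Subtract background from both regions, and divide mean nuclear GFP by mean ring GFP.

Run the movies as planned, and report when the fusion's ratio in treated cells separates from that in vehicle controls across independent experiments.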